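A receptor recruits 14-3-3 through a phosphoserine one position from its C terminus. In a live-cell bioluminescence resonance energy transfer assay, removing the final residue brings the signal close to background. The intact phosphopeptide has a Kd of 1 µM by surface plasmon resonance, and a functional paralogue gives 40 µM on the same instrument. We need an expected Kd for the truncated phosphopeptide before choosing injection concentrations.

Let f be the phosphorylated fraction. Excess partner at concentration P occupies P/(Kd + P) of those tails, so cellular signal follows f × P/(Kd + P). At low P, this becomes fP/Kd. The deletion can harm both terms: quartering f while raising Kd fivefold cuts signal twentyfold.

Synthetic phosphopeptide has f = 1, leaving only the affinity penalty. Therefore, scale the parent by an empirical 3 to 25, predicting 3 to 25 µM, tighter than the paralogue. That range is thinly supported, so confirm it by titration and measure f separately on phosphate-affinity gels.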